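Can an assay miss something that is plentiful? Users who analyse cellulose know that it can. An hour in strong acid leaves some coarse powders partly undissolved, probably because the acid is slow to penetrate, so the measured glucose falls short of what is there.

Cell biologists meet a related problem when a fine-pored membrane separates two cultures. Lipid transfer may go undetected, although unfiltered donor medium transmits it, possibly because the pores exclude large carriers. In each case a restricted passage would explain the shortfall.

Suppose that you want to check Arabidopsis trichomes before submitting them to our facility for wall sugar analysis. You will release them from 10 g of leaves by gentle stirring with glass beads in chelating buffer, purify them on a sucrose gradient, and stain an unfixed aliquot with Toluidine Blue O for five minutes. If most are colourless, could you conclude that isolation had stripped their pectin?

The dye, like the acid or the lipid, has to arrive before it can report anything. Stirred trichomes take it up slowly, probably because they are intact, and the gradient does not change that. Most look pale at five minutes, when vortexed ones are already pink-purple, so you could discard a sound preparation.

There is no membrane to omit here, and the remedy is closer to soaking the cellulose longer. Stain 20 µL of rinsed suspension with 20 µL of 0.02% dye for 60 minutes in the dark. If it remains pale, extend the time and check independently with Ruthenium Red before blaming the buffer.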